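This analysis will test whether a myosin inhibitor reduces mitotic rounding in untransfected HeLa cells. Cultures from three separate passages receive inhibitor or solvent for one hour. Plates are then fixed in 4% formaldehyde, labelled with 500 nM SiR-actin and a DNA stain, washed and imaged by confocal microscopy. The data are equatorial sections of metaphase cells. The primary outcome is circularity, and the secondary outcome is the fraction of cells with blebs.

An actin probe can alter cell shape only while the cell is able to remodel its cytoskeleton. In live HeLa cultures, SiR-actin stabilises filaments and can induce blebs and aggregates at 100 nM over six hours, with blebbing appearing sooner if verapamil is present. A live design would therefore call for the weaker-binding SiR-XActin. In this design, fixation precedes labelling, so the outlines are set before the probe is added. SiR-actin will be retained, since it withstands the washes and is nearly twice as bright in fixed cells at this concentration.

Metaphase cells will be identified from the DNA channel. Their boundaries will be segmented in the actin channel with one set of parameters, by an analyst unaware of treatment. Circularity will be calculated as 4π × area / perimeter². Blebbing cells will remain in the dataset, and no correction for staining will be applied. Both outcomes will be summarised per passage, and the paired differences between inhibitor and solvent will be reported with confidence intervals.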